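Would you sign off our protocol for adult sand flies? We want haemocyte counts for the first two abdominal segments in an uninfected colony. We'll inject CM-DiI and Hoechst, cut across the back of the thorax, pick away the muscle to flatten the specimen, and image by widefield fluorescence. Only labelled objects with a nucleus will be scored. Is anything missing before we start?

Dye specks being mistaken for cells would be the standard complaint, and your nuclear criterion answers it.

My concern is the tidying step, which shreds a tissue at the edge of your field in a specimen already containing dye. Selectivity in the living animal is no guarantee of selectivity among broken cells. Their remnants may stain strongly enough to outshine whatever lies nearby.

For you, those remnants would be flight muscle, and the likeliest casualty is the segment-one count. You could report a rise from the first segment to the second that merely reflects distance from the forceps. I can't say that this happens in sand flies, but it warrants a pilot.

Mosquito flight muscle, once disrupted, takes up CM-DiI and hides neighbouring haemocytes, so that more are visible in the first segment before dissection than after. Borrow the intact method used there. Cold-anaesthetise some labelled flies, mount them dorsal side up without pressing the thorax, and count both segments through the cuticle. Then apply your dissection to those same flies and recount. If fibres become fluorescent and cells disappear beside them, take all your counts before cutting.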